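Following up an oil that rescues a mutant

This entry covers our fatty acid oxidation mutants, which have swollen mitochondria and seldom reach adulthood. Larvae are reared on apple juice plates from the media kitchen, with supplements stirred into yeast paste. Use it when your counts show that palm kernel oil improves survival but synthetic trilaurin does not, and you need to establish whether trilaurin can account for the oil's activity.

Retest trilaurin with and without nipagin before changing its formulation or dropping it. This antifungal can harm mitochondria and can conceal a synthetic supplement's entire benefit, even while the natural oil rescues on identical plates.

1. List every additive in both paste and agar. Larvae contact both, and nipagin may appear in the kitchen's recipe as Tegosept or methylparaben.

2. Pour fresh plates with and without nipagin, matching its solvent. You must vary the preservative because an ingredient shared by all groups can still interact with just one treatment.

3. On each agar, offer plain paste, trilaurin paste and oil paste at the original doses and by the original method. Never skip plain paste on nipagin-free agar, since it separates rescue from relief of preservative toxicity.

4. Put healthy larvae on the same six diets. Even a small loss on trilaurin suggests harm that could offset rescue in mutants.

5. Begin with at least five independent plates of 25 first-instar larvae per condition, adding more if plates vary widely. Count adults and record microbial growth, because omitting an antifungal may change it.

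6. Calculate benefit on each agar as supplemented survival minus plain-paste survival. Then calculate masking as benefit without nipagin minus benefit with it. Estimate uncertainty from plates, because larvae sharing a plate are not independent.

7. Match the claim to the outcome. If trilaurin beats its nipagin-free control, call it sufficient under those conditions, and compare it with the oil before crediting it with the whole effect. If all groups improve equally, nipagin is harmful but does not explain the discrepancy. If trilaurin still fails, investigate purity, dose, uptake and combinations.

This precaution rests on survival in one fly mutant. Combined mitochondrial stress is an untested explanation, and impurities or microbes may contribute, so let step 6 decide whether masking occurs in your line.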